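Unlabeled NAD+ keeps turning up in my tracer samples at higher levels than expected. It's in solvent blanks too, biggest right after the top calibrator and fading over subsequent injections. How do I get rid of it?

That pattern is carryover, most likely from the autosampler, with the column next in line.

1. Locate it by running the top calibrator, then a gradient without injecting or switching the valve, then a solvent blank. A peak in the gradient-only run implicates the column or tubing, while one mainly in the injected blank implicates the autosampler.
2. For the autosampler, lengthen the needle wash and make it mostly aqueous, such as 90:10 water and methanol, since NAD+ dissolves poorly in strong organic solvent. If that fails, replace the needle seat and inspect the rotor seal.
3. For the column, add five to ten column volumes of strong eluent, which means high aqueous for HILIC, and re-equilibrate fully. Persistent tailing suggests metal binding, so try 5 µM medronic acid in the mobile phase or inert hardware.
4. Lower the top calibrator to just above your sample range. Run standards from low to high after the tracer samples, followed by three or more blanks from separate vials.

Aim for a blank below 20% of your lowest calibrator and about 1% of your smallest unlabeled sample peak. Reinject affected samples, because carryover understates enrichment and varies too much to subtract. If unlabeled NAD+ stays high with clean blanks, look for unlabeled precursors in the medium, serum or diet.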